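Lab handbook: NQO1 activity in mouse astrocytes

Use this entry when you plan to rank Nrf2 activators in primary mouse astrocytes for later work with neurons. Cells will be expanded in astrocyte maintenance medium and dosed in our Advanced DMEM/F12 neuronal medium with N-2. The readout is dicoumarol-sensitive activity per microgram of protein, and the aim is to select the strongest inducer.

Most people start by normalizing to vehicle, which hides baseline shifts. This kind of medium raises basal NQO1 in primary human astrocytes, so check your mouse cells.

1. Treat astrocytes alone with 10 nM CDDO-Me or 0.1% DMSO for 30 hours in maintenance, neuronal and Neurobasal/B-27 media, to isolate the medium's effect.
2. Compare unnormalized baselines and induction, since ranking requires a measurable response.
3. If the neuronal medium loses induction, try Neurobasal/B-27 before dropping supplements or adding replicates.
4. Confirm induction with neurons present, as they may alter it, and then rank the compounds.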